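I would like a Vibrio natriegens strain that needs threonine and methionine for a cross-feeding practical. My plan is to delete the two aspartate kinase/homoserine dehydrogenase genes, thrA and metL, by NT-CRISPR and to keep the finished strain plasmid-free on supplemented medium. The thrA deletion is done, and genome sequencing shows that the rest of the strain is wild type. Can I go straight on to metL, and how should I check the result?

The telling detail is that the rest of your genome is wild type, so other aspartate kinases will remain after thrA and metL are gone. V. natriegens has at least four. Trouble arises when a deletion removes the last activity for a step in diaminopimelate (DAP) synthesis, because supplied DAP does not appear to rescue this species. Such a deletion calls for a complementing gene beforehand. Your strain will keep making its own DAP, and its threonine and methionine requirements can be met by feeding. You can go straight on.

1. Design the metL guide and repair template, checking that the guide has no match in the other kinase genes and that the deletion spares neighbouring genes.
2. Run your usual NT-CRISPR procedure on the thrA mutant. Recover and plate on rich, salt-supplemented medium. Add threonine and methionine at 0.2 g/L each to any defined growth medium. You need neither DAP nor a helper plasmid.
3. Restreak several colonies and run PCR with primers outside the homology arms. Sequence the new junction and reconfirm the thrA deletion.
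4. Cure the editing plasmid on medium that supplies both amino acids, and confirm that its resistance has been lost.
5. Wash the cells in salt-containing minimal medium to remove carried-over nutrients. Inoculate minimal medium with both amino acids, with each alone and with neither, and include the wild type as a control. The double mutant should grow with both. The other cultures will show how tight each requirement is, which matters for a cross-feeding exercise.
6. Freeze a verified, plasmid-free clone, and wash its precultures in the same way before each class.

Here the nutritional test is a useful companion to PCR, since no complementing copy is present to mask the phenotype.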